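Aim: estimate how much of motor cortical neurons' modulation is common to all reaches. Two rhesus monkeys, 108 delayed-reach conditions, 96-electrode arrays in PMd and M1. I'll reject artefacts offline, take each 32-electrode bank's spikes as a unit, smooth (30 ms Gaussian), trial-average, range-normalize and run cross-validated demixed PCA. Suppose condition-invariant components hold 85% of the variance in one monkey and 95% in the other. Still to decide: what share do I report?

Let's count what goes into one of these units. A 32-electrode bank pools perhaps 30 or more neurons, and each array gives us just three signals. Neurons across that much cortex prefer different reaches, so their tuning largely cancels in the sum, while any common rise in firing accumulates.

How large is the effect? For N neurons, coherent variance grows roughly as N squared and independent tuning variance as N. With N near 30, we could inflate the ratio of shared to tuned variance about thirtyfold. A true shared fraction of 16% would then read as 85%, and 39% would read as 95%. These are only illustrations: correlated tuning survives pooling, and shared responses of opposite sign cancel, so we can't work backwards to a correction. Still, the distortion could account for most of the result.

Do later steps protect us? Range normalization rescales what survives without restoring the lost tuning. Cross-validation confirms that the pooled signal is repeatable, which it will be. And with two arrays we have at most six dimensions per monkey, however rich the responses across 108 conditions are.

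We should report neither 85%, 95% nor their average as the neurons' shared fraction. Those figures describe bank-summed activity, and the neuronal share is probably substantially lower. We need to return to the per-electrode recordings, sort single units and rerun the analysis with noise accounted for, reporting each monkey separately. Per-electrode threshold crossings are a reasonable fallback if labelled as multiunit activity.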